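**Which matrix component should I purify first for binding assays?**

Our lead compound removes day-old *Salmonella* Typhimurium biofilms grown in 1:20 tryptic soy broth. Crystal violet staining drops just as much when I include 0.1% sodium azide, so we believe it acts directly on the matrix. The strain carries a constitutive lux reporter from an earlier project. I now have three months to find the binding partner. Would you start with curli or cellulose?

**Best answer**

Established *Salmonella* biofilms can stay active in 0.1% azide, so your target could still be cellular. Silencing them can take about 6% (w/v) for 2 hours. Before purifying anything, titrate 0.5–10%, reading luminescence every 15 minutes, and choose the lowest dose that holds background. Pretreat, then retest compound against vehicle with azide maintained. Check that azide alone preserves biomass. If dispersal stops but returns after washout, pursue a cellular response. If it persists, try matrix binding. These azide quantities can kill, so weigh in a hood and rinse before acidic staining steps.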